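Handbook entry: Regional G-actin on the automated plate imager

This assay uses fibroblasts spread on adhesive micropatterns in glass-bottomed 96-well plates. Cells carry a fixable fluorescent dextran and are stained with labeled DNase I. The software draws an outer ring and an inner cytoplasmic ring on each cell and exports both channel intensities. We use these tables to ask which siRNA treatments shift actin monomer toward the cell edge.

Every treatment needs wells that are extracted before fixation. DNase I labels mitochondria and filament pointed ends as well as monomer, and imaging more cells cannot average that bias away.

1. Assign paired wells to each siRNA, because a knockdown may relocate organelles or filaments. Collect at least a dozen cells per group and repeat with independent cultures.
2. Fix one well in formaldehyde and then permeabilize it. This preserves total signal.
3. Treat its living partner for 3–5 minutes with 1% Triton X-100 in 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, at matched osmolarity. Wash once and fix. The order is essential, since fixation would trap the monomer.
4. Stain both with 5 µg/mL DNase I, disable autoexposure, and subtract background so that intensities are comparable.
5. Mask nuclei, where DNA binds the probe, and pixels with negligible dextran. In fixed-first cells, compute R = DNase I/dextran to remove thickness, then E = R(outer)/R(inner) to cancel loading.
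6. For each ring, compute f = mean extracted DNase I/mean fixed-first DNase I. Omit dextran because it washes out.
7. Report f with E. A higher inner f suggests that E is too low, while a higher outer f warns of false enrichment. Growth cones appear to follow the first pattern, but that evidence is narrow and may not apply to fibroblasts.
8. If you estimate soluble actin as R × (1 − f), bootstrap both groups and show uncorrected values too. This unvalidated correction assumes complete monomer removal and intact remaining sites.
9. Image the same fixed cells before and after permeabilization, because uneven dextran loss distorts E. Uniform loss cancels.
10. Include wells given 500 nM jasplakinolide for six minutes, which should flatten a turnover-dependent gradient.

The assay reports neither absolute concentration nor how much monomer can polymerize.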